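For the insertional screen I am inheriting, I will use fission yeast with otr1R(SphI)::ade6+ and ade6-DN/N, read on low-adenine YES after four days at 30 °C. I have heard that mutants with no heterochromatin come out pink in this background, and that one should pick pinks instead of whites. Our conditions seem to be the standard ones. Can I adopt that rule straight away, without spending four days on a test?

No, I should run the plate. These are the conditions in which complete loss is known to look pink, darker than with ade6-m210, but results are not the same in every lab. I also need to know which pink to look for.

After confirming our allele, I will put three streaks on a single low-adenine YES plate: the parent, its clr4∆ derivative and a strain with native ade6+. Four days at 30 °C will settle the rule. A clr4∆ streak that is clearly pinker than ade6+ gives me the shade to match, and a whites-only screen would then discard the classic mutants. Without a clear difference, I take all pale colonies.

The advice I heard also goes too far in dropping whites. Their color does not signify more complete loss, but they can reveal other real silencing factors, so I will freeze them separately. Pinks still need restreaking and reporter RT-qPCR before I call them hits.

I will streak the controls today and fix the picking rule when I read them.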